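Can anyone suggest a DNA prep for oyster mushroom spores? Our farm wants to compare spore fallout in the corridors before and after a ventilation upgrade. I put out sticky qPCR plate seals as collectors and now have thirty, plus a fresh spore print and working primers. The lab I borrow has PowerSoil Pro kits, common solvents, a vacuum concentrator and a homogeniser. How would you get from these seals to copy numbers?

Put the seal straight into the bead tube and homogenise it. Leave the solvents on the shelf, because drying down an acetone or ethanol soak and extracting what remains can give completely flat curves. The reason is unsettled: spores might stay stuck, residue might get lost, or glue might spoil purification.

1. Beat a spiked spare seal and check that the glue doesn't come away in lumps. Bio-Rad Microseal 'B' holds together.
2. Bend a 3 × 1 cm cutting until just the edges meet, and add it with 800 µL of lysis buffer.
3. Run two rounds at 4.5 m/s, each comprising three 45-second bursts separated by 15 seconds. Chill on ice after both rounds.
4. Complete the kit, eluting in roughly 36 µL.
5. Read copies per reaction from your standard curve and multiply by elution volume over template volume.

You should get about what loose spores would give, although oyster spores need their own check. Make tenfold dilutions from your print, dry them on seals overnight, and compare yields with equal amounts added directly to tubes. Include an unexposed seal and a reagent blank.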